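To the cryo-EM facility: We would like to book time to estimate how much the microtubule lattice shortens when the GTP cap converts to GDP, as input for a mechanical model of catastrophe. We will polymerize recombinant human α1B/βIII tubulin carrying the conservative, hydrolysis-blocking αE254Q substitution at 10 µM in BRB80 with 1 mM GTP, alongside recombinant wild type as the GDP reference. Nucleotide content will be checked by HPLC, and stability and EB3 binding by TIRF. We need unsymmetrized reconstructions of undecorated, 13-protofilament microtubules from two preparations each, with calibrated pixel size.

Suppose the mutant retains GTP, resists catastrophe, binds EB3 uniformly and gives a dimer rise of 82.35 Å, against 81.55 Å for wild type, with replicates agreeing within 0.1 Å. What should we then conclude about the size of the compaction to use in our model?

The two rises differ by 0.80 Å per dimer, or about 1%. With replicates agreeing within 0.1 Å and a calibrated pixel size, I would accept that as real. Comparing undecorated, 13-protofilament lattices removes the effects of bound proteins and protofilament number, and unsymmetrized reconstruction avoids imposing the wrong symmetry at the seam.

My difficulty is whether the mutant has the spacing of a wild-type GTP cap. Residue α254 completes the nucleotide site of the neighbouring dimer, so it sits in the very longitudinal interface whose shortening you want to measure. Glutamine is close to glutamate in size, but it removes a charge near the phosphates and magnesium. That could let the interface settle partly closed with GTP still bound, or hold it unusually open. A shift of only half an ångström would be most of your signal, and it would reproduce in every preparation.

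I don't think the controls exclude this. HPLC rules out hydrolysis as the reason for a small difference, but says nothing about geometry. Resistance to catastrophe is expected of a lattice that cannot hydrolyse, over a range of possible spacings. Uniform EB3 binding argues against a patchy lattice, but EB3 is sensitive to twist and can bind compacted lattices well, so it cannot certify a fully expanded state.

The same observations could therefore arise from a native compaction of 0.8 Å, or from a considerably larger one that the mutant has already partly undergone. This matters for your model because stored elastic energy scales with the square of the mismatch. A true value twice as large would mean four times the energy.

I would conclude confidently that E254Q is 0.8 Å longer per dimer than wild-type GDP lattice, while treating the native compaction as still undetermined. In the model, vary it widely, say from near zero to 2.5 Å, with 0.8 Å as one case. Before narrowing that range, add a chemically different blocking substitution such as E254A to the booking. Agreement would make a nucleotide effect much more credible, while disagreement would show that the side chain helps set the spacing.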